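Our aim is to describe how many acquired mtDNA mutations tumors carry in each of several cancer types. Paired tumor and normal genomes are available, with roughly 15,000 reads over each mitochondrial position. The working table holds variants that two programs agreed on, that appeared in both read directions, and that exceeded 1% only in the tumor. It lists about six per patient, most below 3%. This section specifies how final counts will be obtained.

Six calls per patient, concentrated near the cutoff, may be a severalfold overcount. Programs reading the same data can share mistakes, and neither depth, read direction nor a paired normal reliably removes them. No burden will be interpreted until the threshold is settled.

1. Remove positions 513–525 and 3105–3109, and require at least two supporting reads in each direction. Take the remaining calls above 5% as the benchmark.
2. Chart their substitutions by strand and flanking bases, separating the control region because its asymmetry is reversed. Elsewhere, C>T should dominate the heavy strand and T>C the light strand.
3. Chart the 3–5%, 2–3% and 1–2% bands likewise, watching for fading asymmetry and surplus T>G or other transversions.
4. Estimate each band's minimum artifact share as roughly (p − r)/(1 − r), where p and r are the suspect substitution's proportions in the band and benchmark. This assumes that the true spectrum is independent of heteroplasmy.
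5. Count above 5% unless all bands to be included match the benchmark.

Mismatching bands will be labeled unresolved. Excluding them does not establish that low-level mutations are rare.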